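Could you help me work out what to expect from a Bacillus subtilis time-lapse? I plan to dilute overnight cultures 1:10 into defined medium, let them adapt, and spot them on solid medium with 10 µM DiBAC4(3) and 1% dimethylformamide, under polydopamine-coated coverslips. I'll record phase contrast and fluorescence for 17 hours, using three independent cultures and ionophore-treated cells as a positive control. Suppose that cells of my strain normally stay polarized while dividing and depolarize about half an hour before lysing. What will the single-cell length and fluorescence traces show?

My first question is whether 17 hours in dye leaves these cells growing normally. DiBAC4(3) is an anion, so a polarized cell repels it. At roughly tenfold exclusion per 60 mV, a potential of about −120 mV would hold free internal dye near 0.1 µM against 10 µM outside. Some will bind membranes, but it won't concentrate in healthy cells as cationic voltage dyes do. Substantial growth inhibition therefore seems unlikely, and 1% dimethylformamide is generally tolerated. I'd keep illumination modest, as in any long recording.

Could the dye run out or respond too slowly? A pad roughly 1 mm thick holds about 6 × 10¹² molecules per square millimetre. Even a packed monolayer of 300,000 depolarized cells binding a million molecules each would take only about 5%, so that reservoir should also cover bleaching and some adsorption to the coating. Entry takes roughly a few minutes, comfortably inside a 30-minute warning, provided frames are about five minutes apart.

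I also set growth against recording time. With doubling times of roughly one to two hours, 17 hours allows far more growth than a monolayer can hold. Late fields may become crowded or short of nutrients and oxygen, which limits tracking but leaves the earlier generations readable.

I expect sawtooth length traces, with steady elongation and approximate halving at each division, while fluorescence stays low and fairly flat through those divisions. In a cell that is going to lyse, elongation should slow or stop and fluorescence should climb sharply about half an hour beforehand, towards the level of the ionophore control. At lysis, the cell will lose phase contrast and its length trace will end. Its fluorescence will probably fall as the contents disperse, although debris may remain stained. Neighbours that keep dividing should stay dim.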